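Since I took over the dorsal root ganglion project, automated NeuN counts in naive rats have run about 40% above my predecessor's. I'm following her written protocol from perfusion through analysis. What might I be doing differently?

My best bet is that the software is counting extra objects, through a setting she never wrote down or a change in your images. A different pixel size, brighter exposure or lower threshold can split large neurons or admit debris.

Run her original images through your pipeline. If you get 40% more than she did, compare threshold, minimum size, watershed and software version. If you use the ITCN plug-in, ask which download she had, since a copy with no threshold field can overcount. If you reproduce her numbers, compare image metadata and match her acquisition settings, then check section thickness, antibody lot and ganglion level. Ask whether she counted only profiles containing a nucleus, since NeuN also stains cytoplasm.

If her files are gone, overlay the detections on five of your images and compare with blind hand counts. That's worth doing anyway, because she may have been undercounting.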